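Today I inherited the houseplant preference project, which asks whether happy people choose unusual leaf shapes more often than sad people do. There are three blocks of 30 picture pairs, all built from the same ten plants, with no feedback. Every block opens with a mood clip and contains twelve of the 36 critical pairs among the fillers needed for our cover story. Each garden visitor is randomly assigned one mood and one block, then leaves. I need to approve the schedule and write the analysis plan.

I will keep the even split and pool the three blocks. I would distrust that arrangement if each person sat through them in succession, because repeated clips can go on moving mood ratings while their effect on choices falls away. In that case I would pack the critical pairs in after the first clip. But each visitor here sees one clip and completes one block. Every block is somebody's first, so the three are simply alternative item sets. Moving all the critical pairs into one would leave two thirds of our visitors contributing nothing to the question.

First, I will check that the randomization balances happy and sad assignments within each set and mixes them across days.

Second, I will shuffle the trial order for each visitor, so that no pair always comes last. The fillers stay because the cover story needs them.

Third, I will calculate the sample size in the ordinary way, using the smallest group difference we care about, twelve critical choices per person, and a plausible range for variation between people. I need no allowance for losses over successive inductions.

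Fourth, I will compare mood ratings between groups to confirm that the clips changed how people felt. Whether they changed preferences is for the choice data to answer.

Fifth, I will preregister a mixed-effects logistic regression of choosing the unusual leaf on mood group and item set, with random intercepts for visitor and picture pair and a mood slope that can vary by pair. The primary test is the group contrast across all three sets. A decay parameter would mean nothing, since the block numbers carry no order in time.

Finally, I will report the pooled difference with its confidence interval and plot it by set to spot any peculiar pictures. The schedule can go ahead as written.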